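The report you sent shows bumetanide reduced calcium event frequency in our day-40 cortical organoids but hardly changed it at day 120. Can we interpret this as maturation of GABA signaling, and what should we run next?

It's consistent with GABA becoming less depolarizing, but doesn't establish it. Bumetanide also affects cell volume and non-neuronal cells, and older networks may simply depend more on glutamate.

I'd next image responses to brief 10 µM muscimol at both ages, with glutamate receptors blocked, before and after 10 µM bumetanide. Maturation predicts bumetanide-sensitive calcium rises at day 40 that largely disappear by day 120. Finish with high potassium to confirm that nonresponders are alive. Separately, try 10 µM gabazine, which should increase activity if GABA has become inhibitory.

Include vehicle controls and organoids from at least three differentiations. Stain for KCC2, NKCC1 and GAD67, since cortical organoids can contain few interneurons. For direct evidence, measure the GABA reversal potential with gramicidin perforated patch, which preserves intracellular chloride.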